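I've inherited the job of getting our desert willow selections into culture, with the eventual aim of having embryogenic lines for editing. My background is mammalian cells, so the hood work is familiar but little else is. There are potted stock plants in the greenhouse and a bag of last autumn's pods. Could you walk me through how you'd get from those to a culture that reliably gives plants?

Start with shoot cultures from the potted plants, then use those to develop regeneration. Seedlings won't match your selections, so keep the pods for practice. The doses below are starting points.

Cut young stems into single nodes, remove the leaves and wash in detergent. Give them 30 seconds in 70% ethanol, 10 to 15 minutes in 1% sodium hypochlorite and three sterile rinses. Stand about 30 per selection in individual tubes of MS medium with 3% sucrose, 0.7% agar and 0.5 mg/L benzyladenine (BA), pH 5.7. Grow at 25°C with 16 hours of light and no added CO2, subculturing monthly. Keeping stock foliage dry for a fortnight beforehand reduces contamination.

Root 3 cm shoots on half strength MS with 0.5 mg/L indolebutyric acid, then pot up and lower the humidity over three weeks. Allow about six months to get here.

For embryos, put young cultured leaves on 0.5, 1 or 2 mg/L 2,4-D in darkness for six weeks, then move granular cream callus to hormone-free medium. Adult tissue may refuse, so run seedling cotyledons alongside and try immature embryos next summer.

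In the closely related Catalpa bungei, mature seed embryos can give only brown, dying callus on 2,4-D with little BA. Desert willow may differ, but compare 1.5 mg/L BA plus 0.2 mg/L of the auxin NAA, also in darkness. Keep green, compact callus, as a little may turn embryogenic later. Move it into the light on DKW medium with 2 mg/L BA, 1 mg/L zeatin and 0.1 mg/L NAA, then back to MS with 1.5, 0.2 and 0.1 mg/L respectively.

Also test leaves on 2 mg/L BA with 0.1 mg/L NAA, since shoots regenerated that way can serve for editing too. Unlike cell lines, the fastest growing callus is often the least useful, so keep only lines that give plants.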